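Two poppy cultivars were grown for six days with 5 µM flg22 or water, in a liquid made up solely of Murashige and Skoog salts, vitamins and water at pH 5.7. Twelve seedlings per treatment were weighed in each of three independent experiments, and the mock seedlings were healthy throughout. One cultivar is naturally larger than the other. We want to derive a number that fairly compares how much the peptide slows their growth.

A treated seedling's weight reflects both its ordinary growth and its response in that medium. If mock seedlings average M and flg22 removes a fraction f, treated seedlings average T = M(1 − f). Percent inhibition is therefore 100 × (1 − T/M), which cancels cultivar size.

In poppy, 1% sucrose can shrink f even while an Arabidopsis control responds, so weak responses in that medium need retesting without sugar. This liquid contained no sucrose, so that concern does not apply. Calculate inhibition for each cultivar within each experiment, and compare the values as usual.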